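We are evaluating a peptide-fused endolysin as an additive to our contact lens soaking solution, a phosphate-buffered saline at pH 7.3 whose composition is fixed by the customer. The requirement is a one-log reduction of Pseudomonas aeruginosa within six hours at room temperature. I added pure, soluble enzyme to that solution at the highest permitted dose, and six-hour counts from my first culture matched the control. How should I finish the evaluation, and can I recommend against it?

Yes, provided the result repeats. A negative count can mislead when a convenient screening buffer is used to judge a fusion's activity in general, because killing may appear with a different buffer, pH or exposure. Here the customer has fixed the solution, and you tested in it for the required time. Activity in some other liquid would not change your recommendation, so ordinary replication is enough.

1. Record the acceptance criterion before continuing: at least one log of killing at six hours, at room temperature, within the permitted dose range.

2. Grow three independent cultures of the specified strain. Wash each and suspend it in the soaking solution at roughly a million CFU/mL.

3. Prepare tubes with the maximum dose and a few twofold dilutions of it, since the most concentrated enzyme does not always perform best. Add the same total volume of enzyme storage buffer to every tube, including an enzyme-free control. Keep that volume small so that the mixture still represents the product.

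4. Sample at the start and at six hours. Use a neutralizer that you have shown stops the enzyme without harming the bacteria, then dilute, plate and count.

5. Check that the controls stayed near their starting counts. If they fell substantially, find out why and repeat the run before interpreting it.

6. For each culture and dose, calculate log reduction as log10(control CFU/treated CFU), using the six-hour counts. Report the individual values along with their mean and spread. Use the detection limit for any empty plates.

7. If no dose meets the criterion, reject the additive for this product.

State in your report that the enzyme failed the requirement in this formulation, and give the strain, doses, temperature and contact time. That fully answers the customer's question without claiming that the protein is inactive everywhere.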